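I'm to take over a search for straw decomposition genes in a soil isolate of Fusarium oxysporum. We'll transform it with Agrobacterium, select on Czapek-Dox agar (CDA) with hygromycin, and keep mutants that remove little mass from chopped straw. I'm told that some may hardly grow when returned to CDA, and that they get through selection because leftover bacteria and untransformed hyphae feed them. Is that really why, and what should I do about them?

Feeding by neighbors is a possible explanation, but it hasn't been demonstrated. What is known, from one strain, is that this selection recovers some mutants that grow little or not at all on CDA alone. I needn't settle the cause to check mine, and a mutant unable to make a vitamin could leave straw intact with all its degrading enzymes in working order.

I'll raise bacteria-free, single-spore cultures of each hit and the parent on rich medium. Then I'll wash the conidia and spot 2 μl at 10^7/ml, well apart, on potato dextrose agar (PDA) and unsupplemented, antibiotic-free CDA. After 7 days at 25°C, I'll compare diameter and appearance.

Normal growth on both makes auxotrophy unlikely. Poor growth on both means I must judge straw loss against biomass. If only CDA growth suffers, I'll first try amino acids, vitamins and nucleobases, pooled and then singly, and ammonium in place of nitrate, watching whether growth and decomposition both recover. I'll sort the hits this way, then confirm the genes I pursue by complementation.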